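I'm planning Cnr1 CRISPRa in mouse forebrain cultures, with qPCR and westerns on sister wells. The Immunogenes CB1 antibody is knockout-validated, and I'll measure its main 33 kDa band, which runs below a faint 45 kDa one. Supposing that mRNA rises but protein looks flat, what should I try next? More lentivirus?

Best answer: Your number would represent only one portion of the signal. When portions respond differently, a flat reading can coexist with a big change. Bacterial heat-output assays show this: an additive can spare early growth yet strongly alter a later metabolic phase. Your main band could be that uninformative early phase, and you might abandon a working construct.

Reanalyse before adding virus. The 45 kDa band can go up two- to fivefold while the 33 kDa band doesn't budge, and summing them dilutes the rise. A knockout can't tell you which band follows extra transcription. People get mixed results, so check yours. Use a dilution series to exclude saturation, normalise each band to loading and its own control, and confirm any upper-band increase in fresh cultures.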